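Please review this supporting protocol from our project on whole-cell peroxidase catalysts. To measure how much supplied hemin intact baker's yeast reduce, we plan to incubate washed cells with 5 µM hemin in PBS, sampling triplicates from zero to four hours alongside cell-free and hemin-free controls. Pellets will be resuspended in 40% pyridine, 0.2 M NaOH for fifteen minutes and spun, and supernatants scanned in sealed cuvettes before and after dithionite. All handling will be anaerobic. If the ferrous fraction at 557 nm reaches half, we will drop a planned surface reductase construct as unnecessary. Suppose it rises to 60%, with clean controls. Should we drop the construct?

I need the 60% to describe heme that was already ferrous before extraction. Detection looks adequate: 5 µM reduced pyridine hemochrome gives an absorbance around 0.17 in a one-centimeter cuvette. Anaerobic handling limits reoxidation, the hemin-free control covers endogenous heme, and the cell-free control covers reduction by the reagents.

But 40% pyridine with 0.2 M NaOH will break down the cells' membranes. The density isn't stated, so I'll assume a modest twenty million cells per milliliter. At about 50 femtoliters each, that is a microliter of cells, containing several nanomoles of glutathione, plus protein thiols and NADH. The same milliliter holds only five nanomoles of hemin, and reducing 60% takes just three nanomoles of electrons. A denser suspension would supply a large excess.

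Would that reaction be fast enough? Alkali converts thiols to reactive thiolates, pyridine coordination favors ferrous heme, and there is no oxygen to reverse the reduction. I don't know the exact rate, but fifteen minutes could readily allow substantial conversion. Neither control tests this, since one lacks cell contents and the other lacks supplied hemin.

The rise over time is somewhat reassuring, but the zero-hour pellet may contain very little hemin. Progressive binding or uptake would carry more into the extraction, where it could be reduced, producing a rising signal without any surface reduction. Also, the dithionite comparison gives the ferrous fraction of pellet-associated heme, which need not represent everything supplied.

The direct check is to incubate cells without hemin, add a matching amount of ferric hemin with the extraction reagent, and process them identically. Any ferrous signal above the endogenous background must then have arisen during the workup.

As it stands, extraction could plausibly account for the entire result. I would keep the construct and run that spike control before crediting intact yeast with the reduction.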